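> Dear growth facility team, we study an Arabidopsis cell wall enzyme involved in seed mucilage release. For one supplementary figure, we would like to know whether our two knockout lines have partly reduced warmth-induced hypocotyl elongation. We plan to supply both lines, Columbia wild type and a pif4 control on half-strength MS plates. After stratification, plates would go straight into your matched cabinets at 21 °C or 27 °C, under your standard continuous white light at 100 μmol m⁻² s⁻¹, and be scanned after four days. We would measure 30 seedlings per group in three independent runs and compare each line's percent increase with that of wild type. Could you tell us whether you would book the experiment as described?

Thank you for the details. Your seeds would leave the cold imbibed but ungerminated, so the first thing our cabinets would act on is germination. Radicles typically emerge after one to two days, with timing that depends on temperature. A mucilage defect could shift that timing, although stratification and wet agar should remove much of the difference. I would regard this as a modest risk.

The seedlings would then have only two or three days to grow, under uninterrupted light. From general knowledge of Arabidopsis, warmth promotes elongation partly by inactivating phytochrome B, allowing PIF4 to drive auxin production in the opened cotyledons. Continuous light keeps reactivating the phytochrome. It does not normally abolish the response, so I would not reject the lighting outright, but it keeps hypocotyls short, and much of your four days would pass before the cotyledons were ready to signal.

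At scanning, I would therefore expect hypocotyls of roughly one to two millimetres, with a warm increment that might be only a fraction of a millimetre. Some of that could reflect an earlier start. If wild type gained half a millimetre and a knockout lost a third of the response, you would be looking for less than 0.2 millimetres, while dividing by a small, imprecise baseline.

Would your replication and control rescue this? Thirty seedlings in three runs is ample for a well-developed response, but cannot average away a consistent difference in developmental age. The pif4 control shows whether a nearly complete loss is detectable, so it could pass while your partial phenotype went unnoticed. A misleading negative is the concern that remains, and I consider it plausible enough to justify a few more days, though far from certain.

I would book it with a revised schedule. Germinate all plates at 21 °C for three days, then move half to 27 °C and scan both sets four days later, so that the whole treatment acts on seedlings able to respond.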